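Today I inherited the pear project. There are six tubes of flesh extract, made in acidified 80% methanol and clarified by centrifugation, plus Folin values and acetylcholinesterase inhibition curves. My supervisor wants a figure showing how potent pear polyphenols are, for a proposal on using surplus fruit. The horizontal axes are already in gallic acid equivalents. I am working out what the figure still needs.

Those axes would give phenolics the credit for everything in the tubes. In apple, this solvent leaves thaumatin-like protein in solution, and that fraction inhibits both monoamine oxidase A and acetylcholinesterase. I cannot assume that pear behaves alike, so I need to look.

My first job is reducing 15% SDS-PAGE with Coomassie, using extract from 20–35 mg of flesh per lane and a lane of plain sample buffer. Apple's band sits near 33 kDa, but I will take any clear band seriously. Naming it would require mass spectrometry.

If protein shows up, I will separate it on Superdex 75 in non-denaturing buffer, following absorbance at 280 nm. Phenolics lag on the resin, so I must keep collecting after one column volume. I will check that their pools have lost the band and redo the Folin assay.

Then I can test the crude extract, protein and phenolic pools against their own buffer blanks. The protein gets protein units, with a note that bound polyphenols might contribute. Until then, my caption can claim only whole-extract activity.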